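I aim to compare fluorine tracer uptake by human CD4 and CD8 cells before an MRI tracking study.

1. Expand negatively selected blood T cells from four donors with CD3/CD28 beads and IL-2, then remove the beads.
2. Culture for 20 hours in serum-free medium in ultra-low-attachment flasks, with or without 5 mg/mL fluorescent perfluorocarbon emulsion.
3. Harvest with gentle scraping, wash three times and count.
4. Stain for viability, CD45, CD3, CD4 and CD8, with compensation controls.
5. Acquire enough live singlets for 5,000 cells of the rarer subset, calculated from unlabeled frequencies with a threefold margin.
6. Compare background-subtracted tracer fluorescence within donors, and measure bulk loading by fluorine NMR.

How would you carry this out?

I picture these cells coming off the beads enlarged and metabolically active, then spending 20 hours among emulsion droplets. T cells are poorly phagocytic, so prior activation and a long exposure both favor labeling. Negative selection should also have removed most monocytes, which could otherwise dominate the fluorine signal.

My first question is whether they stay healthy overnight. Without serum, and if IL-2 is not carried forward, some may slow down or begin to die, perhaps unequally between subsets. However, expanded T cells generally tolerate this interval in a suitable serum-free medium. The tracer-free flasks experience the same conditions, and viability staining will expose substantial losses while excluding dead cells from the comparison.

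As the cells settle, could one subset stick and be left behind? Ultra-low-attachment flasks and gentle scraping make that unlikely. Labeling might still shift the subset proportions, but the threefold acquisition margin means the rarer population could fall to a third of its expected frequency and still supply 5,000 events. CD3 can be internalized after bead stimulation, but the cells have had 20 bead-free hours to restore it.

During washing and staining, internalized perfluorocarbon should stay put because it is not metabolized and does not readily cross membranes. Some droplets may cling to surfaces or sediment with the cells, but three washes reduce carryover, and gating on live, marker-positive singlets excludes free droplets. Bright tracer could spill into antibody channels, while the subsets may differ in autofluorescence, but compensation and background subtraction address those problems. NMR cannot separate the subsets, and here it is only being asked for average loading.

I would carry this out as written, reading fluorescence as relative cell-associated tracer within each donor and NMR as loading of the mixed population. I am reasonably confident that none of these risks is large enough to warrant a change.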